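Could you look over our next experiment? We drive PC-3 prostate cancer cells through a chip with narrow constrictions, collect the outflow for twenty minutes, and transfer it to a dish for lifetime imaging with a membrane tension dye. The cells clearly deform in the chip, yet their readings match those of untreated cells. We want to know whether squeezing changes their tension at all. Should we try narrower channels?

Flat readings like these can arise when cells relax during collection. Keep your channels for now. Stain the living cells with Flipper-TR beforehand and run the outlet directly into paraformaldehyde, at a final 4% for 15 minutes, because promptly fixed cells can retain their elevated lifetime. Compare them with identically fixed untreated cells and cells allowed ten minutes of recovery. Validation is sparse, so also fix stained cells while swollen in half-strength PBS. They must read above fixed isotonic cells before you trust a negative result. Otherwise, fix sooner or image live.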